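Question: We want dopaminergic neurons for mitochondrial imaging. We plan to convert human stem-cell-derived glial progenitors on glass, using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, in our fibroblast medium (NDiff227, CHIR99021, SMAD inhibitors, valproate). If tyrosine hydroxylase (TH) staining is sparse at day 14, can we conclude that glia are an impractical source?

Best answer: No. You would be judging one candidate under conditions that suit another, which underrates anything with different needs. In cell fusion assays, a shortened receptor looks feeble on the intact receptor's schedule, probably because it engages more slowly.

Your borrowed schedule is the medium. It holds glial TH efficiency down, so you could abandon a usable source.

Start 2 µg/mL doxycycline the day after transduction and maintain it. On day 3, move to B27/Neurobasal with your usual growth factors, omitting CHIR99021, SMAD inhibitors and valproate. Expect roughly twelvefold higher TH efficiency, although replication is limited. Choose the medium by starting cell: fibroblasts benefit from CHIR99021 and do better in DMEM/F12:Neurobasal with N2.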